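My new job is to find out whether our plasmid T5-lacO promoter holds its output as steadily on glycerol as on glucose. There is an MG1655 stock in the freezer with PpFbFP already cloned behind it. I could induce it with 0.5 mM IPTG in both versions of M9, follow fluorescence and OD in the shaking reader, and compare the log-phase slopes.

That freezer stock would give me a convincing wrong answer. PpFbFP signal per OD slides downward in these cultures, and it slides faster on glycerol. I'd end up claiming that the carbon source turns the promoter down, although YFP would look nearly flat in both media.

PpFbFP also stretches the doubling time on glycerol by roughly half compared with YFP. Could I borrow EcFbFP instead? No, those cells grow well, but their signal still sinks. I need iLOV, which eliminates the drop on both carbon sources.

I'll make iLOV and YFP versions with identical promoter, backbone and host. Both go into replicate wells on a single well-aerated plate, beside nonexpressing cells, in each medium at 0.5 mM IPTG. After taking off the nonexpressing cells' fluorescence/OD in each channel, I'll compare slopes between OD 0.4 and 0.8.

Where the two reporters agree, I'll use those slopes to answer the glucose versus glycerol question. Where they don't, I'll settle it by measuring mRNA.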